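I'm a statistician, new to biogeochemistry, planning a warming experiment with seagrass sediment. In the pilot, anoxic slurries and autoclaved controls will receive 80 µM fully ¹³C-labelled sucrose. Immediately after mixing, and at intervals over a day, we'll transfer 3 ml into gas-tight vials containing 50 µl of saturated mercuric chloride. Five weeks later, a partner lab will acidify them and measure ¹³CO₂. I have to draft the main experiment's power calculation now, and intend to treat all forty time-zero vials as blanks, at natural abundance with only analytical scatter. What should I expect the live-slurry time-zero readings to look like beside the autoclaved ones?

What makes a time-zero vial a blank? The poison must stop metabolism at once and keep it stopped for five weeks. The labelled sucrose is sealed in with the microbes throughout.

How much mercury is there? Saturated mercuric chloride is about 0.27 M, so each vial gets roughly 13 micromoles, or 4.4 mM. That is ample for seawater. But does it stay dissolved here? Anoxic seagrass sediment is usually rich in sulfide, iron sulfides and organic matter. Reactive sulfide can reach tens of micromoles per gram, and it locks mercury into an extremely insoluble solid. The slurry could therefore capture most of the dose. Surviving cells could then ferment or respire sucrose during storage.

Would a little activity matter? Sucrose has twelve carbons, so 80 µM supplies 960 µM of carbon-13. If dissolved inorganic carbon is 3 mM, its natural carbon-13 is about 33 µM. Converting just 1% of the label adds nearly 10 µM, or about 300 per mil. Carbonate dissolved by acidification could dilute that, but probably not down to analytical scatter.

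Could the autoclaved vials rise too? Acid can split sucrose into sugars, but releases essentially no carbon dioxide from it. Those vials should stay near natural abundance. They cannot show that the mercury works, because their microbes were already killed.

So I expect the live time-zero readings to be enriched and more variable than the autoclaved ones, perhaps approaching later samples. I think this is more likely than not, with the size depending on sediment load and sulfide.

I would not pool the forty as blanks. Draft the power calculation with a separate live baseline mean and a generous range of variances. In the pilot, stop samples by filtering them promptly at 0.2 µm, without air contact, into the poisoned vials.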